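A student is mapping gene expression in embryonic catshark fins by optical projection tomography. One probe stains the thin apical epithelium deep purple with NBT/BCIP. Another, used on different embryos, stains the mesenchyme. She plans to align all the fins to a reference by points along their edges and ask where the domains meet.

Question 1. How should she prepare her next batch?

She should detect the epithelial probe with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde. Deep purple stain masks the autofluorescent edge that alignment requires.

Question 2. Would keeping the purple specimens open a false gap between the domains?

No. She should expect epithelial signal to be mapped into the mesenchyme, producing false overlap.

Question 3. Will fluorescence settle where the boundary lies?

It will not. It can lessen overlap, on limited evidence, but warped scans still cannot reliably distinguish adjoining layers. She should check sections of a fin labelled for both genes.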